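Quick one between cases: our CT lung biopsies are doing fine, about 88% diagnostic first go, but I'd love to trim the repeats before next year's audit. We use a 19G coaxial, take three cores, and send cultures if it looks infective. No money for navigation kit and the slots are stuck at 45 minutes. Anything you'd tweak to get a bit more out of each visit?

I'd choose the target before the patient arrives and add a routine cell block. Your 88% is respectable, and five minutes with the contrast CT or any existing PET helps you aim for viable tissue and avoid necrotic centers or collapsed lung. It may also reveal an easier node or metastasis.

During the biopsy, confirm that the notch will span the lesion, then rotate it and vary the angle slightly between cores. Look at each one, and if it's mostly clot or mush, reposition and take another one or two while the introducer is in, provided there's no significant bleeding or pneumothorax.

Before withdrawing, if the patient is stable, aspirate through the introducer with a 10 mL syringe and send that in formalin for the cell block. It adds only a couple of minutes and catches some cancers that even good-looking cores miss. The gain varies, so log diagnoses made only this way.

If a cytologist or trained technician can attend, use gentle touch preps for small, necrotic or repeat cases. Keep a low threshold for cultures in cavities and immunosuppressed patients, setting that portion aside first, sterile and without formalin.

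Before changing much else, sort your last 20 or so repeats into missed target, necrosis and insufficient tissue for molecular testing. If the last dominates, ask pathology to split cores across two blocks, trim lightly and limit immunostains. If the misses are mainly tiny basal nodules, book those with your most experienced operator. A gain of a few points may be lost in one year's random variation, so track reasons for repeats alongside yield and complications.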